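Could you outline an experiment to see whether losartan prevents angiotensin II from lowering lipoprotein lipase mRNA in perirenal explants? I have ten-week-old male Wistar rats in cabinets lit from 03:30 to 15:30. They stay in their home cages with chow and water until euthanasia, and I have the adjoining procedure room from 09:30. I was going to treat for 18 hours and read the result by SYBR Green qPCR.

Your cabinets light up at 03:30, which puts your booking six hours into the animals' day. That is just where I would want it. This assay runs into trouble when donors are fasted or their fat is removed around lights-on or mid-dark, since suppression can then disappear and leave an antagonist nothing to block. Your rats are fed and will be sampled at a responsive hour, so keep the booking.

1. Begin euthanasia at 09:30, dissect promptly and note the time for each animal.
2. Distribute each rat's perirenal fat among vehicle, 1 µM angiotensin II, losartan alone and both compounds together.
3. Add losartan before the hormone, giving all wells the same preincubation and solvent, and harvest after your 18 hours.
4. Normalize lipoprotein lipase Ct to a stable reference gene. Calculate ΔΔCt for hormone against vehicle, and for the combination against losartan alone.
5. Compare those two values within rats.

If the hormone gives a positive ΔΔCt and losartan brings it toward zero, you can interpret that as blockade in the normal way.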